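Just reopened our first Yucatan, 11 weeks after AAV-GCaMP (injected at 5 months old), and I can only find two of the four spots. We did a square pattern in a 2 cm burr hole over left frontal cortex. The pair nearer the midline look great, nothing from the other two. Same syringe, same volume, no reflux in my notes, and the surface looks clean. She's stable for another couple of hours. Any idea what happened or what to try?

My best bet is that the lateral pair is now under the bone edge. At this age a Yucatan's skull thickens and remodels while the brain changes little in size, so lateral cortex tends to get covered while medial cortex stays in view. Losing both lateral spots fits that better than random injection failures.

1. Match the vessels and sulci to your surgical photos, and measure the opening. Project the missing corners from the two good spots, and follow their vessels toward the lateral rim.
2. If they fall near or under the rim, extend the opening laterally by 3 to 5 mm at a time, provided your protocol covers it. Free the dura first, have bone wax ready, and watch for the frontal sinus. Check fluorescence after each step.
3. If the sites are already exposed, refocus and view them square to the surface. Compare the dura with that over the good spots, and remove any thickened membrane that separates safely.
4. If they remain dark, suspect delivery into a sulcus or at the wrong depth on the curving cortex. Inspect nearby sulcal banks, but don't dissect them.

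Record from the good pair first, and limit the search to about 45 minutes. If nothing appears, photograph the field with a scale and section the lateral cortex at the endpoint before concluding that the injections failed.

In future pigs, inject in the medial half of the opening, spacing sites front to back and avoiding the sagittal sinus and its veins. The safe margin is uncertain, so record each site's distance from the rim at both surgeries.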